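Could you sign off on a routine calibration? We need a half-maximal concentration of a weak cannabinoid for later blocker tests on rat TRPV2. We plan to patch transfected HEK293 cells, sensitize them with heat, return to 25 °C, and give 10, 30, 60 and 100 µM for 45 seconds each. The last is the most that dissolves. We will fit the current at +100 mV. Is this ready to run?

Your schedule assumes that each response finishes within its allotted time. When a system lags behind its input, moving on early records less than each input can produce, and the fitted midpoint comes to depend on the schedule.

Here the lag can be long. At 25 °C, heat-sensitized rat TRPV2 can remain far from a plateau after minutes in a weak cannabinoid, although nobody knows why. Your chosen concentration might therefore not be half-maximal at all. Later, a current still growing underneath a blocker could conceal some of the inhibition.

Keep the priming for the sake of response size, but add warmth for speed before you run this. Give one agonist-free ramp to about 60 °C at −70 mV, confirming that inward current rises steeply near 55 °C. Bring the perfusate to a constant, subthreshold 42 °C and record a stable baseline. Apply your four concentrations there, advancing only when the current levels off, and subtract that baseline before fitting. Take a fresh coverslip for each cell, and use the same priming and temperature in the blocker tests.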